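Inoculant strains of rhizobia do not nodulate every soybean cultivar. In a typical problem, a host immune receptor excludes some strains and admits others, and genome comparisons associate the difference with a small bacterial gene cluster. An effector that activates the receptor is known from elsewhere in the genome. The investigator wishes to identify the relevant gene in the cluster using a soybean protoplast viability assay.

Include receptor plus known effector plus each candidate allele in the first screen, beside the receptor and candidate pairs. The cluster may encode a suppressor, which pairs cannot reveal, while a universally shared effector escapes genome comparisons. At constant effector dose, calculate rescue as (S − D)/(B − D), using signals from all three components (S), receptor plus effector (D), and receptor alone (B). Rescue confined to the nodulating strain's allele, with baselines unaffected, indicates suppression. Whether mutualists gain entry this way is uncertain, so examine the pairs for ordinary recognition too.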